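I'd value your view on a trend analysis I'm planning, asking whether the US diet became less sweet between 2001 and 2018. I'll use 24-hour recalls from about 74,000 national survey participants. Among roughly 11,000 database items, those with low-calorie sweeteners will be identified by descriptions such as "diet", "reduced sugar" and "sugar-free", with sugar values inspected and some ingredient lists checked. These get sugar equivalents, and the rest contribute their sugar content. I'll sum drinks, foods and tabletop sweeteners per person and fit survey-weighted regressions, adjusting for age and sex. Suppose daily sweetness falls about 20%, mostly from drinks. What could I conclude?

Let's start with what the search does besides finding sweeteners: it treats anything without a telltale description as sweetened only by sugar. Sucralose in ordinary bread, yogurt or sauce could slip through, and growing use would exaggerate a decline.

How much would we need to miss? If baseline sweetness is roughly 150 grams of sugar equivalents daily, a 20% fall is 30 grams. Hidden sweetness would have to grow by that much per person, across everyone. Bread and sauces contribute perhaps a few grams per affected serving, and sweetened yogurt contributes more but is eaten by a minority on any day. We might plausibly miss a few grams overall. Moreover, omissions in foods cannot explain a fall within drinks, where the major diet products are clearly named. Some partly sweetened fruit drinks may escape, but probably too few to erase it.

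Next, we have the conversion to sugar equivalents. If it undervalues diet drinks, switching from regular soda looks like lost sweetness. With equivalents near those of the regular versions, that error is small, and we can vary them to show the sensitivity.

Finally, the recall itself filters what gets counted. Steady under-reporting largely cancels, while erasing this trend would require reporting completeness to deteriorate by about a fifth, which seems unlikely with a consistent method.

We can reasonably conclude that total reported dietary sweetness fell by about 20% between 2001 and 2018, mainly through drinks, and that this probably reflects a real decline. Missed sweeteners might trim its size modestly. The result describes daily sweetness consumed, rather than people's preference for it.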